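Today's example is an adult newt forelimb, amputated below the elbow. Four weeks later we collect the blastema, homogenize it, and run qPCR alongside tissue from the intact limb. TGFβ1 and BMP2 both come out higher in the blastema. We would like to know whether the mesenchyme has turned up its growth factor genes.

Such numbers arise from every cell you homogenized, including red cells clumped in blastema vessels. Newt erythrocytes are nucleated and carry transcripts for TGFβ1, BMP2 and matrix metalloproteases, so their accumulation can raise your signal while the mesenchyme stays unchanged. Assay whole blood beside both tissues. If it is positive, test purified erythrocytes, including controls without reverse transcriptase. Then use in situ hybridization to see whether positive cells lie inside vessels. Until then, claim only whole-tissue enrichment. The evidence comes from one species and other labs' results are mixed, so check your own animals.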